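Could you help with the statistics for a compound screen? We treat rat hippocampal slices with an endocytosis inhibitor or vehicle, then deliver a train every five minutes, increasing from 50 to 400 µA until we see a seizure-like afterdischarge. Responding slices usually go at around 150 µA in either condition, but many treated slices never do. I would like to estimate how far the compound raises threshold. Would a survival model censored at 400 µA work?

Collect one more comparison before fitting it. Censoring assumes that a quiet slice would also have withstood 400 µA without the earlier trains. In flies, subthreshold trains appear to suppress later seizures even across five-minute gaps, to a degree that depends on genotype. Your inhibitor could likewise change how slices respond to the early steps. That evidence is slim and comes from another preparation, so test it in yours.

1. Within each treatment, randomize fresh slices to start at either 50 or 250 µA, balancing the assignments within each rat. Keep the step size, rests and ceiling identical, and stop at the first afterdischarge.
2. Verify with single pulses that quiet slices remain viable.
3. Use the fraction discharging by 400 µA as your main outcome.
4. Calculate the treated-minus-vehicle difference for the low start, then subtract that for the high start. Give an interval that accounts for slices sharing a rat, since small groups can conceal substantial schedule dependence.

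A deficit under both schedules supports reduced baseline susceptibility. A deficit confined to the low start suggests that the procedure contributes, and your survival model could then greatly exaggerate the threshold shift.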